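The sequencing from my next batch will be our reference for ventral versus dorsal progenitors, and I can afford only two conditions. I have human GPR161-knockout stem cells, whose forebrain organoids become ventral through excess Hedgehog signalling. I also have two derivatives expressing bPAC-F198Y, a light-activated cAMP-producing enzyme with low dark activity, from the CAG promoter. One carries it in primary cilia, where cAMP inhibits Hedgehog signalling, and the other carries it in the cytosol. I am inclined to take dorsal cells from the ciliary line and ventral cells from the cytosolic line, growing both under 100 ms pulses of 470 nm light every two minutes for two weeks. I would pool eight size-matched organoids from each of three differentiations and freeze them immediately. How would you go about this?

The appeal of the two bPAC lines is that both receive light and make cAMP, so only its location seems to differ. But will the cytosolic line really stay ventral? Cilia are open to small molecules, and cAMP can diffuse across a cell in about a second or less. Phosphodiesterases can keep the pools distinct, but CAG drives strong expression and the enzyme stays active for seconds after each flash. Repeated stimulation could therefore reach ciliary protein kinase A, promote GLI repressor formation and dorsalise these organoids too. I cannot tell whether it would, but that could erase the very contrast being purchased.

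Suppose they do remain ventral. Would every difference then reflect regional identity? Cytosolic cAMP activates CREB, inducing genes such as FOS and NR4A1, and can alter proliferation and differentiation. The cilium is a tiny fraction of the cell's volume, so I would not expect an equal nuclear response in the ciliary line. Freezing immediately would preserve this difference, and cAMP targets could enter the reference as ventral markers. Pooling and replication would not remove that bias.

Could the ciliary line kept dark serve instead? It matches the clone, but leaves illumination unmatched, and even low dark activity might matter in such a small compartment. The parental knockout is already known to become ventral and has no added cyclase. It brings possible clonal differences, but so does the cytosolic line.

Is the light itself troublesome? Pulses occupy less than a tenth of a percent of the time, so heating should be slight and shared. Uneven penetration or transgene silencing could, however, leave ventral patches in the dorsal sample.

I would sequence the illuminated ciliary line against the parental GPR161 knockout under identical light, keeping your pooling and three differentiations. Before paying, stain sibling organoids from each batch for PAX6 and NKX2.1 to confirm the two identities. I am fairly confident this gives a cleaner reference than the cytosolic comparison.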